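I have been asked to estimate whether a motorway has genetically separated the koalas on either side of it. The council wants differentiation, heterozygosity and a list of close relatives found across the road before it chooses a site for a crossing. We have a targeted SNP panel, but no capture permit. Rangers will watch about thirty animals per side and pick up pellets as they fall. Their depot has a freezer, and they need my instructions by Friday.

Above all, I need the rangers to shake each pellet in lysis buffer as they collect it and to freeze just the wash. If they freeze whole pellets for me to shave, I could lose something like two loci in three. I would then be dropping animals from both populations and judging kinship from the few markers each pair shared. Washing should bring me much nearer tissue quality, and more evenly across animals.

We use PowerFecal Pro, so I will dispense 800 µL of CD1 into tubes broad enough to let a pellet rattle. Before the survey, I will try different shaking times and strengths on pellets from the same few koalas, choose one routine and demonstrate it. I must stress that a passive soak is no substitute.

Their card will tell them to add one firm pellet, at most about two hours old, cap the tube and shake until all of it is washed, without crumbling it. They then remove the pellet, chill the liquid and get it to −20°C as soon as they can. Should that prove unworkable somewhere, they can swab fresh pellets, though some swabs may fail badly. Ethanol is another fallback, in which case I would remove the pellet, spin the liquid and extract the sediment.

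I will bring the washes back frozen and book extraction within a month, since longer storage is untested. The liquid goes directly into the kit's first step, with an hour at 65°C and seven minutes of vortexing at full speed. I will concentrate the final 100 µL eluate to 50 µL.

Before any population analysis, I will calculate uncalled loci over panel loci for every sample. Total DNA tells me little when it includes leaves and bacteria. For each side of the road, I want the mean, the worst cases and the proportion passing my cutoff. Second pellets will show whether calls agree, which matters because missed alleles would depress heterozygosity.

The evidence is narrow, resting on fresh koala pellets in humid conditions with immediate freezing. If the drive to the depot is long, I will test that delay in my pilot.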